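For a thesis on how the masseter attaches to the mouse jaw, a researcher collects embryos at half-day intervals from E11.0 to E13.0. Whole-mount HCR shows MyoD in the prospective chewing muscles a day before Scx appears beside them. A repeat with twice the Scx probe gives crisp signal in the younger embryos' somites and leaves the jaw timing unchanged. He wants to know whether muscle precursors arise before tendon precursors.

**1. Has he shown that muscle comes first?**

He has not. Early Scx is faint, and fixed whole mounts can fail to reveal it in dense jaw mesenchyme while displaying the stronger MyoD. That alone could produce the gap. Somites are a different tissue, so their signal cannot vouch for the jaw, and a false negative can persist with doubled probe.

**2. Which experiment should decide the dates?**

He should embed freshly dissected, unfixed heads in OCT, freeze them, and cut the entire jaw into 12–20 µm sections. After about 15 minutes in cold 4% paraformaldehyde and an ethanol series, the slides undergo HCR with both probe sets at 4–16 nM. Every age previously scored negative must be included. A positive call needs signal exceeding that of neighboring no-probe sections in several embryos. The supporting evidence is qualitative and the cause unproven, so he cannot simply apply a standard correction.

**3. Suppose both transcripts are present in his youngest sections. What can he write?**

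He can state that both begin at or before that stage on fresh-frozen sections, with their order unresolved. Bracketing onset requires younger heads. Calling the Scx cells tendon precursors also requires positional evidence and further markers.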